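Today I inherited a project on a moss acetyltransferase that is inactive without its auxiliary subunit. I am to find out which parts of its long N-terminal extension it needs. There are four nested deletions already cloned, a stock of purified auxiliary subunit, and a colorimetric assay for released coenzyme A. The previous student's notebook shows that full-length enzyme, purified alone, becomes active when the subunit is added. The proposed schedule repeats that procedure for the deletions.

Above all, I must express each deletion in the same cells as the auxiliary subunit. That subunit might double as a chaperone, and an enzyme without its extension might never recover from being made unprotected. It could even bind normally and stay dead. The notebook validates mixing only for full length.

I will put C-terminal tags on all five enzymes, capture the co-expressed complexes and remove aggregates by gel filtration. After quantifying both chains against gel standards, I will match enzyme concentrations and add free subunit until the rates level off. The scheduled mixtures will run in parallel. Subunit alone and a co-expressed inactive mutant will reveal background. Each initial rate gets divided by the full-length rate from its own route, and active constructs get substrate kinetics.

Activity both ways means the stretch is dispensable in vitro, though perhaps not in moss. Activity only with co-expression suggests an assembly role. Two failures suggest a requirement, provided a clean complex formed. The chaperone explanation has little direct support, so I will treat it as provisional.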